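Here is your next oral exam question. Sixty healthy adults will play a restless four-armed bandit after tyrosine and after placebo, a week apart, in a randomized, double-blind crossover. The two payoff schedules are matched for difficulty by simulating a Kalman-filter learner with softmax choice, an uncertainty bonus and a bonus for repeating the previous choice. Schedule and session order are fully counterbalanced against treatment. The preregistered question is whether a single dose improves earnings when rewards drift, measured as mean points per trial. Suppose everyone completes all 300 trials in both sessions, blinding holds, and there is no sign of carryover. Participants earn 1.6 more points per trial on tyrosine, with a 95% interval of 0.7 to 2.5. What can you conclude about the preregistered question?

The preregistered outcome is mean points per trial, and each of sixty people supplies it under both treatments. The estimated advantage for tyrosine is 1.6 points, with an interval of 0.7 to 2.5 that excludes zero. Over 300 trials, that amounts to about 480 points, with a range of 210 to 750.

Could one schedule simply pay better? Matching by simulation depends on the model, and real people may find the schedules unequally difficult. But schedule is fully counterbalanced against treatment, so any mismatch should add noise without favouring tyrosine. The same reasoning covers practice, because each treatment comes second equally often.

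Carryover is implausible after a single dose and a week's gap, and there is no sign of it. Intact blinding makes expectation an unlikely explanation, and complete data remove selective dropout. Trials within a session are correlated, but the natural analysis uses each participant's paired session means, and nothing suggests otherwise. Preregistration also answers the worry that earnings were picked from many outcomes.

The simulated learner includes uncertainty seeking, choice randomness and repetition, and a change in any of these could raise earnings, as could better attention. Mean points cannot distinguish among them. That would matter if the claim concerned exploration or dopamine, but the question asks only whether earnings improve. These are possible routes for the effect, and none undermines it. Whether the gain is practically large depends on the payoff scale, which is not given.

I conclude that the answer is yes: a single dose of tyrosine improved earnings on this drifting-reward task in healthy adults, by about 1.6 points per trial, with values from 0.7 to 2.5 reasonably compatible with the data. The randomized, blinded crossover supports a causal reading, and no further analysis is needed to state it. I am about as confident as one well-run experiment allows, and surer of the direction than of the exact size.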